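Sensor chemists ordinarily suppose that oxygen raises both an oxide's resistance and the energy needed to extract an electron. On one tungsten oxide the two part company, possibly because oxygen adsorbs as molecules. A calibration line drawn regardless suggests the wrong sensing mechanism.

Polymerase researchers suppose that a slow reaction's half-saturation point equals the nucleotide's dissociation constant. It can be much higher, perhaps because a second nucleotide accelerates incorporation, so binding looks too weak. Both analyses hold an uncertain relationship fixed and mistake its failure for a result.

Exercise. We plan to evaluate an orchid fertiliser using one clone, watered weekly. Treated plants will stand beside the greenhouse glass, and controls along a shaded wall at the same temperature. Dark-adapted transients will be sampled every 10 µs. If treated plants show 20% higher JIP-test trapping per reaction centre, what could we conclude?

Solution. The fixed relationship here converts initial fluorescence slope into trapping, assuming unconnected photosystems. Connectivity, like the adsorbed oxygen or extra nucleotide, goes uncounted. It lowers the slope and is probably greater in shade, so the controls would be underestimated more. Light is confounded with fertiliser, and there may be no real gain to credit to either.

Growth light can generate a gap this large through connectivity alone. From each trace's readings at 50, 100 and 300 µs, 2 ms (FJ) and peak (Fm), obtain W = (F100−F50)/(FJ−F50), WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5) and VJ = (FJ−F50)/(Fm−F50). Its curvature is C = (WE−W)/[VJ×W×(1−WE)]. Put both treatments in both locations, multiply each trace's fluxes by 1 + C, and test these model estimates beside the standard ones.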